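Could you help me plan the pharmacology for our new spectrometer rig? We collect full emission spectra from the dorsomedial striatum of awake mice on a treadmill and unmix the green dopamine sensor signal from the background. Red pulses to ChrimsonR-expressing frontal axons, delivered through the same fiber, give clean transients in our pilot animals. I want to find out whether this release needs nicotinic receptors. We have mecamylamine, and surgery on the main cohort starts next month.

The usual choice would be an intraperitoneal injection, but it could hand you a false negative. Even 10 mg/kg, enough to strongly suppress visually evoked dopamine, can leave the response to cortical terminal stimulation intact. Spectral unmixing cannot fix that, so plan to deliver the drug where you record.

1. Implant the main cohort with optofluid cannulas, which pair a fiber with a drug channel. The pilot mice would need added infusion access.
2. On the day, dissolve mecamylamine at 2 µg/µL in sterile saline, filter it, and load a 10 µL gas-tight syringe on a pump.
3. Collect about 7.5 minutes of baseline spectra, stimulating every 30 seconds. Begin with 10 ms pulses at 625 nm and 5.5 mW, delivered singly and in 20 Hz trains of three and ten.
4. Pump at 0.06 µL/min. After about 10 minutes, when 0.6 µL has gone in, repeat the recording.
5. Give each mouse an identical saline session on another day, counterbalancing the order.
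6. Unmix both recordings identically and find the peak within two seconds of stimulation. Any z-scoring should use one mean and standard deviation across both.
7. Compute percent remaining as 100 × post-infusion peak / baseline peak. Compare drug with saline within mice for each pulse count, which accounts for rundown and fluid delivery.

Expect a little over half of the response to disappear, although these settings have had limited testing and may need adjusting. What remains could reflect incomplete block, muscarinic signaling or cortical collaterals to the midbrain.

At about 10 mM, this solution could also block NMDA receptors. It is not established that cortical excitation of cholinergic interneurons survives the infusion, so check that evoked acetylcholine or interneuron calcium signals persist before calling the effect purely nicotinic.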